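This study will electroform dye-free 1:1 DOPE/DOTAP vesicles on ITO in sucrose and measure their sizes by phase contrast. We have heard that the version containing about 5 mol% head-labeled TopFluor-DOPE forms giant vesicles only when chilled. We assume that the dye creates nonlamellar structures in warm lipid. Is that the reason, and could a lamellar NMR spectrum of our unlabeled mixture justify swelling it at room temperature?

The labeled mixture does fail uncooled, even with plasma cleaning and a stronger, faster field. It gives workable yields after three hours near 3 °C at raised amplitude.

The reason is unsettled. In concentrated suspensions, about 5 mol% aromatic dye promotes nonlamellar structures, chiefly above room temperature and variably between preparations, while dye-free DOPE/DOTAP stays lamellar on warming. Those structures might tie bilayers together, but cooling could instead affect electrode reactions or film hydration. A lamellar spectrum is not an established predictor of swelling, so vesicle yield will decide our temperature.

We will swell the dye-free mixture at room temperature and at about 3 °C, using identically prepared slides, the same field and three hours for both. Equal volumes will be transferred into osmotically matched glucose. After 30 minutes at 20 °C, we will count sedimented GUVs over equal areas.

If the cold chamber gives more, all sizing batches will be made cold. If room temperature does as well, we will omit cooling. If neither gives GUVs, we will first try a higher amplitude in the cold.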